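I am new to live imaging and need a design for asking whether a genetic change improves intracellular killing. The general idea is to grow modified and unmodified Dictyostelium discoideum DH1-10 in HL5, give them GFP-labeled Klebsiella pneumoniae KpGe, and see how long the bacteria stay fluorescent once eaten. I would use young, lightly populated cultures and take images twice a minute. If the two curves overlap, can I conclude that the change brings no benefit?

That conclusion could dismiss a real improvement. Sparse cultures are expected to extinguish ingested bacteria within a few minutes, leaving few frames in which a faster line could pull ahead. By contrast, DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL gives a KpGe fluorescence half-life of roughly 15 minutes, which is slow enough to expose an acceleration. Density is the leading explanation, though stocks and assay conditions might play a part, so measure your own baseline first.

1. Grow unmodified cells to about 7 × 10⁵ and 3 × 10⁶/mL for the same day. Load equal numbers of amoebae with one bacterial suspension, time about 30 bacteria per culture from engulfment to darkness, and count uptake per amoeba. Repeat this once.

2. Let the outcome set the density. If the sparse culture is slow, keep it. If only the dense culture is slow and it eats normally, adopt that density. If both are quick, or the dense one eats poorly, try sparse cells with shorter intervals and more events.

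3. Bring both lines to the chosen density, and record counts at harvest. Equal seeding is not enough if the modification alters growth.

4. Wash cells and bacteria in phosphate buffer at pH 6 with 100 mM sorbitol. Settle the bacteria on a glass-bottom well for 5 minutes, and add amoebae at one per three bacteria.

5. Film five planes 3 µm apart for two hours, at 30-second intervals unless step 2 calls for shorter ones. Track about 30 bacteria per line, or more with a fast control, in each of eight independent experiments. Always include the control and confirm similar uptake.

6. Construct Kaplan–Meier curves from engulfment, censoring bacteria still fluorescent at their last observation. For each experiment, compute 100 × control area / modified area, using areas under the curves over 0–75 minutes.

Treat each experiment as one replicate. If the scores are reliably above 100, report faster destruction at the density you used.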